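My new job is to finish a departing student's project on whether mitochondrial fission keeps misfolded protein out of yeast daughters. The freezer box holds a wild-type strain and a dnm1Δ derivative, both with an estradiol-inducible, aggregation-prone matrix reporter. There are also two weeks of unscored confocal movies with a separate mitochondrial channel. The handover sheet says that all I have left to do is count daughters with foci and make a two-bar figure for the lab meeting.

Matrix aggregates collect in mitochondrial nets, and nets are what dnm1Δ cells build when fusion runs unopposed. My two bars could therefore show normal or improved retention while concealing a real contribution from fission. Dividing by bud mitochondrial volume won't help me, since that assumes evenly spread cargo.

I need tubules that cannot divide, which means dnm1Δ fzo1Δ. I also want dnm1Δ mgm1Δ, whose matrix is thought to be interrupted, to see whether the remaining clustering happens through the matrix. I'll start both from dnm1Δ to protect mitochondrial DNA, then check shape and absent fission at ten-second intervals. The old mutant becomes my morphology control.

After a 90-minute induction, I'll track foci for at least 90 minutes and score buds in about 200 cells per strain, also matching starting counts. Slower gathering and more transmission in the doubles would implicate remodeling. I can't pin that on fission alone, because fusion is gone too, and I must allow for Mgm1's effect on cristae.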